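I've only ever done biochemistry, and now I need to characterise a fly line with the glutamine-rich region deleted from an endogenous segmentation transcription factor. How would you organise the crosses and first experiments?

I'd first establish a clean, balanced stock, then ask whether the deletion survives over a null, and then look at embryos. A generation takes about ten days at 25°C, so allow two to three months, and get a fly colleague to show you virgin collection and markers.

Sequence the allele and keep it over a balancer, a marked chromosome that prevents recovery of recombinants: FM7 for the X, CyO for the second or TM3 for the third. Choose a version carrying an early lacZ reporter so you can genotype stained embryos, as GFP balancers often become visible too late. Order a null and a deficiency covering the gene from Bloomington. Use the parental strain as your control, and ideally backcross for five generations, following the deletion by PCR.

Cross deletion heterozygotes to each other, to the null and to the deficiency, using about ten virgins and five males per vial. Include wild type over null for comparison. For an autosomal gene with balanced parents, a third of adults should lack the balancer if the mutant is fully viable. Count at least 200. Lethality in homozygotes but not over the null suggests an unrelated mutation, while a worse phenotype over the null suggests partial loss of function.

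Next, collect embryos on yeasted apple juice plates, score hatching after 30 to 36 hours, and prepare cuticles to look for missing or fused denticle belts. Fix embryos at two to four hours and stain for the factor and a direct target, and use slightly older ones for Engrailed. Check that your antibody recognises the deleted protein, and compare levels at identical settings, since less protein and less active protein can look alike. Extra protein could instead hide part of a defect, so if homozygotes stain clearly brighter, check whether deletion over null is nearer the normal level and so the fairer comparison.

If the gene is supplied maternally, test embryos from mutant mothers, using germline clones if those females die. And if everything looks normal, try one copy over the null at 18°C and 29°C, because glutamine-rich deletions can be subtle until the system is stressed.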